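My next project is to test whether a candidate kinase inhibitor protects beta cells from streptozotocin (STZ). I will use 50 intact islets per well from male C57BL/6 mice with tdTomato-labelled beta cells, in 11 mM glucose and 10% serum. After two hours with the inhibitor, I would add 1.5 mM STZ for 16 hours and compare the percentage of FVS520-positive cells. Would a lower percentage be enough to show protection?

No, because the rescued cells might not be beta cells. Your exposure wipes out nearly all islet cells, including the non-beta ones, and such a severe injury could also mask useful protection. At 1 mM, the same 16 hours reduces only the beta-cell population.

First try 0, 0.5, 1 and 1.5 mM STZ, made up immediately before dosing. You want a concentration that lowers living beta cells and leaves the others at control numbers. Back off if both decline.

At that dose, run vehicle, inhibitor alone, STZ alone and the combination. Harvest detached cells with the islets, disperse, stain and add counting beads. Include heat-killed cells to place the dead gate. Count FVS520-negative cells in separate tdTomato-positive and tdTomato-negative gates. Don't try to identify dead beta cells, since the label is lost as they die.

For each population, compare STZ divided by vehicle with the combination divided by inhibitor alone. Call the inhibitor protective if it consistently raises the beta-cell ratio across independent islet preparations.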